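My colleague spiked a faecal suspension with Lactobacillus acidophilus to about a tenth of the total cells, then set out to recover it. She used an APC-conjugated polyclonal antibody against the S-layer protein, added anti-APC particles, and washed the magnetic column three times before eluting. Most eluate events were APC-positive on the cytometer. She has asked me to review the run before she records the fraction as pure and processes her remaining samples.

A magnet retains everything attached to a labelled cell, and a cytometer reads that whole cluster as one positive event. Her bright eluate could therefore contain other species stuck to L. acidophilus, even if the antibody never bound them. Column washes leave such cells attached, and a strainer or second column is unlikely to help. The attachments appear to involve surface proteins, so I recommend repeating the run with a short trypsin treatment.

She should label for 15 minutes at room temperature and wash at 13,000 × g for 5 minutes. The pellet goes into 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum, with 10 µL anti-APC particles, for 15 minutes at 4 °C. She should then wash in separation buffer, spin as before, and aspirate thoroughly so that serum cannot inhibit the enzyme.

The essential change comes next: she should resuspend the bead-bound cells in about 500 µL of 0.25% trypsin-EDTA and keep them at 37 °C for 15 minutes. Although this sounds likely to strip the label, it can shed the adhering bacteria while the target stays fluorescent and capturable. She can then load a conditioned column in the magnet, collect the flow-through, wash three times with separation buffer, and elute in 500 µL away from the magnet.

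Experience with this treatment is limited and does not cover rare targets. She should process one labelled sample both ways, checking both fractions by cytometry and surface labelling by microscopy. Gates should come from pure cultures, as polyclonal antibodies can faintly stain other species. Unlabelled events in the eluate should decline while recovery holds, and poorer recovery calls for a shorter digestion. Any claim of purity should wait for plating and sequencing.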